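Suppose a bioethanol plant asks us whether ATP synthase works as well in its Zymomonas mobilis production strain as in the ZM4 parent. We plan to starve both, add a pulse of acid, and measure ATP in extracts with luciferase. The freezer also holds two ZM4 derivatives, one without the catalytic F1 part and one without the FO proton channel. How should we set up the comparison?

You'll be tempted to call the F1 mutant zero, since acid doesn't raise its ATP after starvation. But even glucose, which needs no synthase, gives it only a weak fold rise, so its other ATP sources are in question. The FO mutant responds to both, and its acid response is unexplained. That's the picture in ZM4, and it may not carry over to the production strain. So starve all four alike, give each a parallel glucose pulse, and compare absolute ATP per biomass before and after. Then show the plant the acid responses with neither mutant subtracted.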